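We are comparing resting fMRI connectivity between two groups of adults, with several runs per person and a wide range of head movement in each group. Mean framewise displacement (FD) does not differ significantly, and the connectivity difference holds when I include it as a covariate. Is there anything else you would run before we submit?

Yes, check whether your groups move in different ways, since the mean misses much of how people's motion varies. From every FD trace, extract magnitude, skewness, gamma shape, wavelet frequency balance and Hurst persistence measures. Average them per person, standardize, and compute principal components. Compare the groups on these, then refit with roughly five as covariates.

Use partial least squares with permutations to ask whether the features predict the leftover connectivity, and include further components until they cannot. Report both models, because the fuller one may also remove real group variance.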